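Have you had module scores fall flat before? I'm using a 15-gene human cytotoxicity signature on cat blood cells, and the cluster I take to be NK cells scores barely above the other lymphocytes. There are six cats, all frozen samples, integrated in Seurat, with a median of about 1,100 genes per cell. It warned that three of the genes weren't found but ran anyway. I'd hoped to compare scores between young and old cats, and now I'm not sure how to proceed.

Flat scores are common when a human signature crosses species, and I'd start with those three missing genes. Seurat simply drops them, which matters if they're major contributors such as GZMB, PRF1 or GNLY. They may be present under LOC or Ensembl IDs, so look up the cat orthologues in NCBI or Ensembl, confirm ambiguous granzymes by protein BLAST and genomic position, and search your unfiltered feature list. If one is still missing, BLAST the proteins encoded by any surprising top markers in the cluster, since a gene occasionally carries an unrelated gene's symbol. For any gene that is listed but nearly all zeros, inspect the BAM. Reads just beyond the annotated 3′ end mean you should extend the model and recount.

Next, make a dot plot of the individual genes by cluster. If a few are clearly enriched and the rest barely detected, the signature is being diluted, which is plausible at 1,100 genes per cell. If they're also high in T cells, your comparison probably includes cytotoxic T cells, so use B cells or naive T cells as the baseline. Make sure you scored the normalised RNA assay, too. The integrated assay usually holds only variable genes, which could explain both the warning and the weak scores.

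If hardly any are enriched, revisit the NK label. Look for NCR1, KLRD1 and NKG7 with little CD3D or CD3E. Low counts and high mitochondrial or stress transcripts would instead suggest a cluster of cells damaged by thawing.

Once that's settled, rescore with UCell using the orthologues you can reliably detect, with maxRank near 1,000 to suit your depth. Six to ten good genes are enough, but fix the list before looking at age. If too few survive, compare individual genes by pseudobulk in edgeR.

For the age comparison, calculate one mean NK score per cat, ideally from at least 30 to 50 cells, and check that it doesn't track depth or freezing batch. Report NK abundance separately. If you have three cats per group, show all six points and the effect size, and treat the result as exploratory.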